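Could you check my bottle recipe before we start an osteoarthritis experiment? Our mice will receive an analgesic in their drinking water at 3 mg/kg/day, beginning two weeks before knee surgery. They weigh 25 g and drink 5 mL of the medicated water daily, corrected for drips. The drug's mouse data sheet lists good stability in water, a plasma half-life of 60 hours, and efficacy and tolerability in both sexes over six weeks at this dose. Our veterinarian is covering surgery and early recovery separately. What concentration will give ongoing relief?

Bottle weights measure a daily total, most of which mice drink in darkness. Whether that total provides continuous exposure depends on how much drug survives the light phase. With meloxicam, whose mouse half-life is about 2.3 hours, only about 3% remains after twelve hours without drinking, so intake can be on target while daytime levels are too low.

Your drug's half-life is 60 hours. Even if the mice drank nothing for twelve hours, the fraction remaining would be 0.5^(12 ÷ 60), or 87%. Night drinking will produce only a small ripple, and your two-week lead-in exceeds five half-lives, so levels will be near steady state by surgery. The usual calculation is right for you.

Multiply dose by body weight and divide by daily intake: 3 mg/kg/day × 0.025 kg ÷ 5 mL/day gives 0.015 mg/mL. Dissolve 7.5 mg in 500 mL. Weigh the bottles and mice daily, particularly after surgery, when drinking may fall, and carry out your normal pain checks with the agreed rescue treatment available.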